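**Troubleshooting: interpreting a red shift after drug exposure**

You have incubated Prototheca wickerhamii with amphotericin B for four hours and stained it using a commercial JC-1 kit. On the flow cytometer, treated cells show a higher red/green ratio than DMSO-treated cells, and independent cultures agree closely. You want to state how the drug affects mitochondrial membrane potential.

Repeat the run with CCCP tubes, and read those before interpreting the drug. CCCP should dissipate the potential, yet in this species it can push JC-1 toward the reading that kits label hyperpolarization. The evidence is narrow and the cause unknown, so test your own conditions. Close replicates cannot settle this.

Stain DMSO, drug and several CCCP concentrations together. Subtract the background of matching dye-free cells, calculate red/green, and divide by the DMSO ratio within each replicate. Look at each channel separately as well.

- **If CCCP falls clearly below 1,** use the kit's interpretation provisionally. Confirm the direction with a different potential probe that responds correctly to an uncoupler.
- **If CCCP sits near or above 1,** report the drug's fold change as a possible mitochondrial disturbance, leaving open whether or how potential changed. Do not read the scale backwards, as the dye may be responding to something else.
- **If you cannot repeat the run,** give the ratio and say that the assay was unvalidated and has behaved paradoxically in this species.

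Also check a separate aliquot with propidium iodide, since permeabilization could itself alter staining.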